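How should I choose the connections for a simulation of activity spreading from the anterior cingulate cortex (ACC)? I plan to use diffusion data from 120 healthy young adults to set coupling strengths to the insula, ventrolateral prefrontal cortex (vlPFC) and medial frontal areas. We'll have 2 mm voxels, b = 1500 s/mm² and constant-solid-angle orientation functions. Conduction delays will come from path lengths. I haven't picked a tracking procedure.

Your model will read "hard to trace" as "weakly coupled", and some of its links run across much heavier traffic. An algorithm that samples in proportion to strength keeps getting swept into the main flow. Drawing more samples mostly reproduces that imbalance.

For the ACC, the main flow is anterior–posterior, in the cingulum, forceps minor and anterior thalamic radiation. Lateral connections to the insula and vlPFC will come out too weak or absent. Your simulation could then send activity through intermediate areas and appear to discover an indirect circuit.

Make a baseline tractogram, and see whether those lateral routes are sparse where front-to-back orientations dominate. If so, reweight before setting the couplings. Register everyone so that voxels and directions correspond. For the crossing white matter, compute F′(v,d) = F(v,d) / SD(v,d) in native space, where F is the amplitude at voxel v in direction d and SD is its standard deviation across participants. Small, dependable orientations gain from this. Putting a floor under near-zero deviations is sensible, though untested.

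Repeat anatomically constrained probabilistic tracking with nothing else changed. Uniform gains across targets suggest that you've only flattened the distributions. Nobody should assume the benefit extends to multi-tissue deconvolution, and there is no human ground truth, so simulate with both matrices.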